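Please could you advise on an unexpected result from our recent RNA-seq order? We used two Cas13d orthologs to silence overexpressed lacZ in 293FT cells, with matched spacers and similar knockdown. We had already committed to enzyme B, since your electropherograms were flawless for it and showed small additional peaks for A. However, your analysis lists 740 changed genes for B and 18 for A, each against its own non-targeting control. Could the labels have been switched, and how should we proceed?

The labels are probably correct, and A is likely the cleaner enzyme. Electropherograms mainly report rRNA, and Cas13d orthologs appear to differ in which bystander RNAs they cut. One can nick rRNA while changing few genes, and another can leave it intact while disturbing hundreds. The traces therefore should not be used to choose or reject either enzyme. We recommend pausing further work with B.

The quickest identity check uses the existing reads. Aligning each library to both ortholog sequences will show which enzyme it contains, while lacZ counts should distinguish targeting from non-targeting samples. Please send us the construct sequences and your sample key. The electropherograms need a separate check against the tube records, since the reads cannot verify their labels.

If the labels were switched, correcting them and repeating the analysis should be sufficient. If they are right, the next step is to compare replicate clustering, depth, batches and fold changes. An outlier or noisy replicates could hide changes for A, while a batch difference could inflate those for B. It also matters whether A's extra peaks appear in its non-targeting control, because damage shared by both groups would be missed in that comparison.

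If those checks are clean, collateral mRNA cleavage by B is the leading explanation, particularly with a target as abundant as overexpressed lacZ. Broad loss of cellular mRNAs relative to mitochondrial transcripts would support this.

To confirm it, test both enzymes with and without lacZ, using two targeting guides and a non-targeting guide in triplicate. At 48 hours, measure viability, a co-transfected fluorescent reporter and several affected genes by RT-qPCR. Add spike-in RNA per cell, since housekeeping transcripts may also fall. Changes that require lacZ and occur with both guides indicate collateral activity, whereas changes without lacZ suggest off-targeting. For each enzyme, divide the background-subtracted reporter signal with the targeting guide by that with its own non-targeting guide. At similar knockdown, prefer the ratio nearest one.

Should B prove responsible, switch to A even if its extra peaks persist, and try a lower dose if it also reduces the reporter. If neither spares the reporter and other genes at useful knockdown, siRNA or CRISPRi would be safer.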